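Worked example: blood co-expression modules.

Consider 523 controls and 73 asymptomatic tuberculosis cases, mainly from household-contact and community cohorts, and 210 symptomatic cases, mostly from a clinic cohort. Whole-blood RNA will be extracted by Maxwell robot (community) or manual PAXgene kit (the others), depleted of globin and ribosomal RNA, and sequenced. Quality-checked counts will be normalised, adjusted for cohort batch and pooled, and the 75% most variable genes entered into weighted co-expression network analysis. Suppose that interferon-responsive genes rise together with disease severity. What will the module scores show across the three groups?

Network analysis groups genes whose expression varies together across people, then summarises each module with a score, essentially its first principal component. Interferon-responsive genes share regulators and vary strongly, so they should pass the variance filter and cluster together.

Could pooling differently processed cohorts manufacture this pattern? Extraction differences would have to raise interferon genes selectively and in step with disease. They tend instead to track RNA quality and transcript length. Moreover, the household-contact and clinic samples share an extraction method, and controls and asymptomatic cases come from the same cohorts, so processing is a poor explanation for a stepwise rise. The adjustment should retain disease group as a covariate, as is usual with unbalanced cohorts, because simply centring each cohort would subtract much of the symptomatic signal.

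With that adjustment, the interferon module score will be lowest in controls, intermediate in asymptomatic tuberculosis and highest in symptomatic disease. Individuals will overlap, with some asymptomatic cases resembling controls and others resembling clinic patients. Modules unrelated to severity need not follow this order.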